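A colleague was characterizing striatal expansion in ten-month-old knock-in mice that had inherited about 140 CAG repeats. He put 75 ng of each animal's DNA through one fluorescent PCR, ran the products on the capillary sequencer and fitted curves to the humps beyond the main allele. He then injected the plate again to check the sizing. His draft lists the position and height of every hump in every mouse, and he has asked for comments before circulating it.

The table needs fresh amplifications, because reinjection tests only the instrument. Expanded peaks move and change height between PCRs even with 10,000 genomes present, possibly because few long templates get copied. He should start with three to five independent PCRs for every mouse, normalize the traces by area and match peaks within a tolerance well below their spacing. Each entry should give mean position and height, their standard deviations and how many reactions showed it, with inconsistent peaks flagged. Evidence on this variability is limited, so his replicates must establish its size.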